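Labels that seem to belong to one thing often turn out to be shared when we change the conditions. Put a mouse in the cold, and F4/80, the standard macrophage label, also picks out a growing population of dendritic cells in its brown fat. Those probably account for most of the division attributed to macrophages.

Or take MPP8, a protein used to map the gene-silencing complex HUSH. It also binds chromosomes independently, so you can see more MPP8 at a site that is losing HUSH. Both measurements are accurate, and both get assigned to the wrong owner.

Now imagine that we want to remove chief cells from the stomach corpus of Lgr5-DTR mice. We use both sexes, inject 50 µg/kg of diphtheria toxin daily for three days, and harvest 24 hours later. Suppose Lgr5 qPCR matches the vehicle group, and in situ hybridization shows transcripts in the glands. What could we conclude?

Notice that both assays depend on a single label in altered tissue. If something else acquires that label, they will be wrong together. Lgr5 is our F4/80 or MPP8, and the cells spared by the toxin are the other owners. We could declare failure when the ablation had worked.

You couldn't guess the size of this effect, but it can erase the whole expected drop, even with chief cells almost gone. Surviving gland and isthmus cells probably increase Lgr5 in response to the stromal signal R-spondin 3. Laboratories don't all see this, so test it yourselves. Stain for gastric intrinsic factor, or GIF, and count positive cells per gland against vehicle controls. If basal GIF-positive cells have nearly disappeared and histology confirms their absence, accept the ablation.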